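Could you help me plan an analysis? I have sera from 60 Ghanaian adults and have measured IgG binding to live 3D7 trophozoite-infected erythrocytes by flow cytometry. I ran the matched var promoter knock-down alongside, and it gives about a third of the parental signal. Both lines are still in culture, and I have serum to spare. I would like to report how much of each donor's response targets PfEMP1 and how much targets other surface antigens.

Plan one more staining, because perhaps half of that remaining third is binding to PfEMP1 that the knock-down still displays. Incubate intact knock-down cells with 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash, and stain beside mock-treated parental cells. Keep the dose low: it generally removes PfEMP1 while reportedly sparing RIFINs, which 1 mg/mL cleaves. With background-corrected parental signal P and trypsinized knock-down signal T, report (P − T)/P for PfEMP1 and T/P for other antigens. Evidence for this selectivity is limited, so confirm RIFIN and STEVOR survival by Western blot.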